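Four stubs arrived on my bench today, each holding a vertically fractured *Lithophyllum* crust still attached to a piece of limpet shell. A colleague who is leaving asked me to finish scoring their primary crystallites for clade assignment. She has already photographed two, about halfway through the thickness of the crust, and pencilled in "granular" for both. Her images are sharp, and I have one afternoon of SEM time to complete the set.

Halfway through means perithallus, so I need to examine all four. That tissue often looks granular even when the specimen has rhomboidal plates, and sharp focus cannot fix that. The epithallus is usually little better.

The shell gives me a landmark, since the cells growing against it are the hypothallus, where plates are most regular. If those are damaged, I can use prostrate cells covering an old conceptacle roof. Where neighbouring filaments touch, I will photograph the outermost wall layer face-on, ignoring radial rods and the lumen lining. Thin, packed rhomboids around 0.3–0.4 µm wide in several cells will earn a rhomboidal score, labelled with its tissue. Her granules would not conflict with that. Without any hypothallus, I will try epithallial and meristem side walls, leaving the shape undetermined if I see only grains.

Together with radial secondary rods, rhomboids would support the Lithophylloideae without proving the placement. This rule has only modest backing and has not worked in every lab, so I will save time to check both tissues in a DNA-confirmed specimen.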